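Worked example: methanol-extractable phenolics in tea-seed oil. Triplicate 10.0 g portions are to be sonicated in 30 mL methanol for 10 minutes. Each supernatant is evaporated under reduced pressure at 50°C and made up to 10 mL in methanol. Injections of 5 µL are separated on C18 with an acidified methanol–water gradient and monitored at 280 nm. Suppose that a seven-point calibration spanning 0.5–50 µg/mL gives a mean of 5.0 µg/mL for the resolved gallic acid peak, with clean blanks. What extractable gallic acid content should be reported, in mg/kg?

The volume that belongs in the calculation is the final 10 mL, because the whole supernatant was evaporated and made up to that volume. The original 30 mL does not enter, and neither does the 5 µL injection, which is the same for samples and standards.

Could evaporation have lost enough gallic acid to matter? It is essentially non-volatile, and brief warming at 50°C in methanol, with no added alkali or strong acid, should cause little oxidation or esterification. The reading also lies well within the calibration range, with a resolved peak and clean blanks, so it can be used directly.

Each extract contains, on average, 5.0 µg/mL × 10 mL = 50 µg of gallic acid. Dividing by the 10.0 g of oil gives 5.0 µg/g, and 1 µg/g equals 1 mg/kg.

Report the methanol-extractable gallic acid content as 5.0 mg/kg of oil, together with the standard deviation of the three portions.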